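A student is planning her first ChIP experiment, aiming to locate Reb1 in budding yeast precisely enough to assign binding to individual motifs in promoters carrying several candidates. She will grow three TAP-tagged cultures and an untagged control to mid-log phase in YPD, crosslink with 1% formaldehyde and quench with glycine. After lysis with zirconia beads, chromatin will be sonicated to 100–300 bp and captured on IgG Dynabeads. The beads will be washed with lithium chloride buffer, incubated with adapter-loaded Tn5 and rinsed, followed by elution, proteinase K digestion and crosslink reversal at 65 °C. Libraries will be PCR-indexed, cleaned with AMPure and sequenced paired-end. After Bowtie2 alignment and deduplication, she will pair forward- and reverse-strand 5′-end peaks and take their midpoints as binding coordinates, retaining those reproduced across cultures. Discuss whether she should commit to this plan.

Assigning Reb1 to one of several nearby motifs requires read ends that carry information about where the protein sits, so the useful starting point is what creates those ends.

Pairing forward and reverse peaks at near base-pair precision works on exonuclease-trimmed DNA. Lambda exonuclease digests each strand from its 5′ end until the crosslinked protein stops it, leaving sharp borders on either side of the site. This protocol contains no such digestion. Its read ends mark places where Tn5 inserted into sonicated fragments of 100–300 bp, and those positions depend on sequence preference and accessibility as well as protection by Reb1.

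Tn5 may leave a footprint, and the midpoints might centre well when averaged over many isolated sites. At a single promoter, however, insertions can spread across the nucleosome-depleted region and pile up at favoured sequences or beside neighbouring proteins. Errors of roughly tens of bases are plausible, enough to choose the wrong motif or merge two occupied ones. Agreement across cultures would not expose this, because the same insertion bias recurs each time. The untagged control measures background capture, but cannot supply the missing borders.

The other concerns are weaker. The protein A portion of the TAP tag binds IgG directly, so the beads are appropriate. Reb1 contacts DNA directly and should crosslink adequately in 1% formaldehyde. Zirconia beads deal with the yeast wall, and paired-end reads limit the loss of independent molecules during deduplication. Finer sonication might narrow the peaks, but would not tie their edges to the protein.

She should not commit as written, since the plan is very likely to identify bound promoters but carries a substantial risk of misassigning closely spaced motifs. The one change is to replace tagmentation with an established ChIP-exo library workflow, including on-bead adapter ligation and lambda exonuclease digestion before elution and crosslink reversal. Her peak pairing should then use only the read that marks the exonuclease stop.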